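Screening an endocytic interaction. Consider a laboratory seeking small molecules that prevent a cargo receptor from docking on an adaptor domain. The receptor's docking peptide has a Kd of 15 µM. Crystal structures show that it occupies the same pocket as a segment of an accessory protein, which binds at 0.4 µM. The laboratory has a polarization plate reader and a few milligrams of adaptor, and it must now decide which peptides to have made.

Put the dye on the accessory segment, and leave the receptor peptide unlabeled. A tracer need only report whether the pocket is occupied. Half binding takes a protein concentration near the Kd, so a labeled receptor peptide would demand nearly forty times more adaptor, and the dye might make it insoluble.

Check that the accessory tracer dissolves, measure its Kd, and add enough adaptor to bind half. Then titrate receptor peptide to about 300 µM as the positive control, requiring a sigmoidal fall toward free-tracer polarization. Confirm screening hits against the receptor itself.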